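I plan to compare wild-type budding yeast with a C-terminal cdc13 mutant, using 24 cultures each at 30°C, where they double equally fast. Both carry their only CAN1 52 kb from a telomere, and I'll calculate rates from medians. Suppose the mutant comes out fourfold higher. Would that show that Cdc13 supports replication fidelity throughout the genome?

Most people would worry about jackpot cultures, but medians of 24 take care of those. My concern is that both your measurements merge cells that may behave very differently. Something drastic in a few then looks slight and universal. In timing experiments, occasionally reporting the wrong event shifts the average as though every perception had moved a little.

Your equivalent of those stray trials is the occasional cell with extensive resection. It barely affects doubling time but can supply most mutations, so you could mistake regional damage for generally sloppy replication.

Normal growth does not confine resection to the tip. Hypermutable single-stranded DNA can extend beyond 70 kb, giving about fourfold at your position and nothing extra by about 90 kb. Add strains with CAN1 beyond 90 kb, and delete REV3 in the 52 kb strains. If single-strand exposure is responsible, either change should remove the excess.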